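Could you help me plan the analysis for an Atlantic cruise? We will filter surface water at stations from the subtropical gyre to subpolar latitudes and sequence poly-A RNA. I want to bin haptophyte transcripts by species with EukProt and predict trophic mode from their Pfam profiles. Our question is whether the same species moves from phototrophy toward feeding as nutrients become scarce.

Budget for two rounds of binning. In coastal plankton, some dinoflagellates gain or lose a predicted seasonal switch when only the reference database is changed. Whether your oceanic haptophytes are as sensitive is something you need to test before trusting a latitudinal pattern.

Choose the species that would carry your conclusion and find a second database containing them, such as PhyloDB with regional additions. Hold the assembly, identity cutoff, scaling and classifier fixed. At each station where both bins have enough expressed Pfams to classify, put the two calls side by side.

Next, total each bin's transcripts for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Do this even for matching calls. Blooming North Sea Phaeocystis, itself a haptophyte, comes out heterotrophic with both EukProt and extended PhyloDB while expressing photosynthesis and carbon fixation genes. Use the totals only to expose such conflicts, since they inherit the binning.

Put a predicted transition on your transect map where both references produce it and the pathways are consistent. Shade disputed stations as unresolved and list both calls.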